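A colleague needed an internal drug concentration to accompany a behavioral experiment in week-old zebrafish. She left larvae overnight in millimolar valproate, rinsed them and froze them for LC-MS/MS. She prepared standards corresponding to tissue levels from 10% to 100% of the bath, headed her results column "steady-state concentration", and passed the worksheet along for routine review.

The heading claims more than one collection can show. A steady bath produces a simple climb to a plateau when uptake and elimination constants stay fixed, and in larvae with active livers and kidneys they may not. Valproate can roughly triple between 5 minutes and 1 hour, then return to its early level by 18 hours. Her sample could therefore miss the highest exposure by a wide margin.

Her standards are also too concentrated. She should anticipate a few percent of the bath at an hour and about one percent by morning, and calibrate in larval matrix over 0.1–10%.

The repeat should cover 5 and 30 minutes and 1, 3, 8 and 18 hours, using pools of six or more on three days. A brief, timed wash and a dip-and-wash control will help distinguish uptake from carryover. Not every laboratory finds a decline, so this series is her test of it. If one appears, she should examine bath concentration, pH, larval health and metabolites before offering a cause.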